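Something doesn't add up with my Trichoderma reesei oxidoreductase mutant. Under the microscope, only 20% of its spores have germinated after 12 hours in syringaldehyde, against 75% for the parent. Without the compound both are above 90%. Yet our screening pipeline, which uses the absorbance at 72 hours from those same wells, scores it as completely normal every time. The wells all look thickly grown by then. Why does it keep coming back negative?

Your 72-hour reading is almost certainly too late. The mutant is delayed, but once the parent plateaus it catches up, and absorbance barely distinguishes thick mats anyway. The fungus may also be converting the syringaldehyde to less toxic products, letting late germinators grow freely.

1. Read every hour or two for 48 hours, or manually at about 12, 18, 24 and 36 hours, with compound-only blanks.
2. Score time to a threshold, such as 0.1 above blank, relative to each strain's untreated control.
3. If the pipeline needs one endpoint, choose a time when the treated parent is about halfway to its plateau.

If absorbance still misses it, count germination in 100 spores per replicate at 12 hours. Recheck your other negatives too, using this mutant as the positive control. Before discarding any, compare colony extension on agar with and without a strong dose, since even early absorbance might miss a defect in sustained hyphal growth.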